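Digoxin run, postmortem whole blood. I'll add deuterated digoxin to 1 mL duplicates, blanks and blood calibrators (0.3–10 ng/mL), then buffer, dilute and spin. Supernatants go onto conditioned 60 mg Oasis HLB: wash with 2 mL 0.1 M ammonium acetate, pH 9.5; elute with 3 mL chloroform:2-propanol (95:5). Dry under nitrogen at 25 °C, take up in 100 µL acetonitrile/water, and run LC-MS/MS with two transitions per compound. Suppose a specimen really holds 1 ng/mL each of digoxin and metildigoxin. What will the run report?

Your first consideration is whether enough drug survives extraction. Both glycosides should be well retained on HLB during a wholly aqueous wash, and both remain neutral at pH 9.5. Three millilitres of chloroform with 2-propanol is a suitable eluent and many bed volumes for a 60 mg cartridge. Complete recovery would give 10 ng/mL in the final extract, and even 30% would give 3 ng/mL, ordinarily measurable by LC-MS/MS. Your deuterated standard corrects for digoxin losses, and inadequate recovery would show first in the 0.3 ng/mL calibrator.

The other question is whether metildigoxin could be counted as digoxin. Its extra methyl group is an ether on the terminal sugar, which will not hydrolyse in a brief, mildly alkaline wash or during drying at 25 °C. Demethylation occurs in the body, but any digoxin formed that way is already part of your stated concentration. The compounds can share fragments, but their precursors differ by 14 mass units, about m/z 798.5 and 812.5 as ammonium adducts, so the instrument readily distinguishes them.

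The run should report digoxin at about 1 ng/mL, with no meaningful contribution from metildigoxin. If you include metildigoxin's own transitions and calibrators, it should appear separately at about 1 ng/mL. If you monitor only digoxin and its internal standard, the metildigoxin will simply go unreported.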